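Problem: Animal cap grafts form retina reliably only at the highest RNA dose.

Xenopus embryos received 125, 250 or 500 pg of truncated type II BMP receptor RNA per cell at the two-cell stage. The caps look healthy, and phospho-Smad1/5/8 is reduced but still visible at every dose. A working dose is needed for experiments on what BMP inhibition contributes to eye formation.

Possible cause: The receptor can strongly suppress Activin/Nodal–Smad2 signaling before BMP is fully blocked, probably through shared ligands and receptor partners. Dual blockade promotes retina, so the most productive dose may be the least selective.

Remedy: Let phospho-Smad2 determine how high you go.

1. Extend the series downward to cover 0, 30, 60, 125, 250 and 500 pg per cell.
2. Make the faint phospho-Smad2 band measurable by loading 20–75 µg of protein prepared with phosphatase inhibitors. If needed, add about 50 pg of Smad2 RNA per cell throughout a parallel series, control included. Without inhibitor, those caps must neither elongate nor induce eye-field genes.
3. Use 100 µM SB431542 as a Smad2 inhibition control. Avoid 200 µM, which also lowers phospho-Smad1/5/8.
4. Blot stage 15 caps, ideally from three clutches, for both phospho-Smads, both total Smads and a loading control. Divide each treated phospho-Smad/loading ratio by its matched control ratio. Total Smads should hold steady.
5. Confirm that epidermal keratin falls. A drop in brachyury, if controls express it, suggests Smad2 inhibition, so missing mesoderm markers cannot prove specificity.
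6. Select the strongest BMP inhibition that keeps phospho-Smad2 within control variation, even if it is partial. If nothing qualifies, change reagents or report dual inhibition.
7. Cross-check both pathways using 10–20 µM dorsomorphin. It can reduce Smad2 activity at 30 µM and kills cells at 40 µM.
8. Run the main experiment with control, BMP inhibitor, SB431542 and combined groups. If SB431542 adds nothing, check whether Smad2 was already suppressed.

Limits: No selective receptor dose has been established. Evidence is thin and inconsistent between laboratories, so validate these amounts locally, and do not assume transcripts track graft fate. Dual inhibition is useful for simply making retina from frog caps. In adherent human embryonic stem cells, however, sustaining it can repress eye-field genes. In other systems, first compare eye-field expression and retina formation with and without Activin/Nodal inhibition.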